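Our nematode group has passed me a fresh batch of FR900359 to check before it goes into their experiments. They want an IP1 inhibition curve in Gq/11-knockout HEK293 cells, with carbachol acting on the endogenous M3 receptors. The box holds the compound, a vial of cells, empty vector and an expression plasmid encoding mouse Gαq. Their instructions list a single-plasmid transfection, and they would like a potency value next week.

Rushing to add helper plasmids would give a potency under conditions nobody requested. The chaperone RIC-8A and extra M3 belong together when the Gαq comes from a nematode, since it can stay silent with either alone. My plasmid encodes mouse Gαq, which needs neither. I will transfect it as instructed, choose a carbachol dose from a titration, and run the inhibitor series on stimulated minus unstimulated IP1. Results are not uniform across labs, so I will first confirm that my cells respond above the empty-vector control.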